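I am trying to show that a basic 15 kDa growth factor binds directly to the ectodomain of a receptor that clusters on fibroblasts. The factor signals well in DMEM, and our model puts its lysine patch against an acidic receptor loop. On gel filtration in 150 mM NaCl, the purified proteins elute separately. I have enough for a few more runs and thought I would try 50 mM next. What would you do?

Go straight down to 5 mM NaCl, dialyzing both proteins and equilibrating the column in that concentration with 20 mM HEPES, pH 7.2. An isolated electrostatic contact can largely fail on a column by 10 mM, so another negative at 50 mM would settle little. Signaling in DMEM does not argue otherwise, because clustered receptors might compensate for weak individual contacts.

Combine two moles of factor per mole of ectodomain, without adding any salty stock. After five minutes on ice, confirm that nothing has precipitated and inject. Run each protein alone too, and use SDS-PAGE to see whether the factor now travels with the receptor.

The unbound factor may never emerge. That is an acceptable price, although it is no proof of binding. Strip it off with high salt and restore the running buffer completely.

Since these numbers are not established across many complexes, follow up at 10, 20, 50 and 150 mM. Finally, test for low-salt artifacts by thermophoresis in the same buffer with 0.05% Tween 20, asking whether neutralizing the lysine patch weakens binding. The role of clustering would still need testing in cells.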